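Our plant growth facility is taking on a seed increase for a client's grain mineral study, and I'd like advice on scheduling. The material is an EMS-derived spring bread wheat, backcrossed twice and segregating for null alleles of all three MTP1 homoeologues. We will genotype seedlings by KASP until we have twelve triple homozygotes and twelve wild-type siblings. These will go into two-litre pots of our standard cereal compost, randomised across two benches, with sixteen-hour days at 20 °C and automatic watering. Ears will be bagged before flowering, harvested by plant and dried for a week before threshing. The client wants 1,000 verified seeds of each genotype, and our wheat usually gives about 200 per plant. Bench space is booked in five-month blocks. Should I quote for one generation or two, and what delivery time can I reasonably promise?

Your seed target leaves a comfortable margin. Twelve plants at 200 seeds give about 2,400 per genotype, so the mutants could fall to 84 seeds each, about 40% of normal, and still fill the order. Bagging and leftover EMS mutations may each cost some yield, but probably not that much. The margin only helps if the mutants are fertile, though, so I should ask whether the missing gene changes the conditions they need to reproduce. MTP1 stores surplus zinc in vacuoles, and no copy remains. First principles would not predict how serious that is. Experimental results indicate that unsupplemented compost overloads the anthers and carpels with zinc, typically leaving no seed even after hand pollination. Booking a second block on compost would risk the same failure twice.

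Price one generation with zinc restricted from the seedling stage. Rinse every trace of compost off the selected mutants and their siblings, pot them in equal parts sand and perlite, and replace the usual supply with a complete feed holding just 0.005 µM zinc sulphate. Support for this remedy comes from very little material, so test pollen with iodine shortly before flowering; pale, starchless grains warn that toxicity persists. Give the client a provisional date six months from potting, and confirm it when the bagged ears fill.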